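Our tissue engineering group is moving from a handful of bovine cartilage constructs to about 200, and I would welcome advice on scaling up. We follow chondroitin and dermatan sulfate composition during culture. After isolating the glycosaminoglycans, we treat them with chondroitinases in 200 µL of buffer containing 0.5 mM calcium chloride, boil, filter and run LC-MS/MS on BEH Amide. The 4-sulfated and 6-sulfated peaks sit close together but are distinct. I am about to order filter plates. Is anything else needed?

Order EDTA as well. Your calcium travels through the filter into every injection, and digests like yours reportedly make that column lose its resolving power quickly. A short run might hide this, whereas a long one could blend your two peaks and mimic a change in sulfation. Boiling does nothing to prevent it.

Let the enzymes finish, then put 10.5 µL of 50 mM EDTA into each 200 µL reaction, standard and blank. That makes 2.5 mM, about five times your buffer calcium. If any constructs mineralize, measure the calcium and magnesium carried into the extract and keep EDTA above their sum. Follow with 10 minutes sealed at 95 °C and a 5-minute spin near 3,400 × g, then filter and dilute with one volume of acetonitrile.

Buy 30 kDa regenerated cellulose plates, because polyethersulfone or polypropylene ones can fill spectra with PEG-like peaks.

The column effect is anecdotal, its cause is inferred, and cartilage needs its own validation. Chart the separation of your isomer pair in a recurring pooled digest, and use an old column to see whether EDTA costs you signal.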